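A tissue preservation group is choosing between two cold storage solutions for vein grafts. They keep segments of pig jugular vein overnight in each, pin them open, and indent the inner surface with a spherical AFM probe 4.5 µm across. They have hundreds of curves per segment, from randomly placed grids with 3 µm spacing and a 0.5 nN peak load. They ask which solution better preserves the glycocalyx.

The telling detail is that these veins were excised, so the probe probably meets coat in some places and exposed cell in others. The analysis follows from what each contact produces.

At high load any coat is nearly flattened, and the cell follows F = (16/9)E√R δ^(3/2), with probe radius R and indentation δ. Fitting there gives a deep modulus and contact position Z₀. Fitting near first contact gives a shallow modulus. Retain curves whose modulus never levels off, or bare sites may vanish.

Displacement unexplained by the deep fit becomes the separation h = Z₀ − Z + d + δ, for deflection d and piezo travel Z toward the tissue. Fitting F = 50k_BT R N^(3/2) L exp(−2πh/L) within 0.2 < h/L < 0.9 yields length L and grafting density N.

Now consider an exposed cell that stiffens with depth. Its deep modulus is high, so the deep fit places contact too late. The force left over before that point gets fitted as a short brush. Any pooled length therefore blends real and fictitious values, and shrinks when coverage alone falls.

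Because the false lengths come with high moduli, they can be recognized. Fit two Gaussian components to log L and log deep modulus, take the best of many random starts, and give each curve its likeliest label. Long, soft sites are covered and retain L, N and the deep modulus. Short, stiff sites are bare and retain only the shallow modulus.

For each pig and solution, report covered fraction, covered-site length and both cell moduli, using geometric means for lengths and moduli. Add effective coverage, the covered fraction times mean covered-site NL.

Support comes from limited mouse work without confirmatory staining, so test the split in veins. Look for distinct clusters, contiguous patches and covered-site shallow moduli around 0.1–0.5 kPa. Partial hyaluronidase digestion should enlarge the bare class while barely moving either center.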